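A physicist watching a polymer film level itself might naturally assume that it barely slides on the surface beneath. On nonstick coatings, however, long molecules can slide considerably. The fitted equation still looks excellent, because it makes up for the missing motion by underestimating viscosity severalfold.

A plant virologist might likewise assume that two colour-tagged viral genomes start replicating equally often. If one dominates, few cells show both colours, and the calculation responds by underestimating how many genomes got started. In each field, an untested premise distorts the very quantity sought.

Consider a choice in soil ecology.

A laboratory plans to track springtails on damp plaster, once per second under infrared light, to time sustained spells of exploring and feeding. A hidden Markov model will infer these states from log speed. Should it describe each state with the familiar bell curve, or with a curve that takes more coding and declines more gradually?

The bell curve is the untested premise, corresponding to no sliding or equal colours, and spell length is the quantity exposed. Such curves treat one extreme reading as decisive, so the model invents a switch. This fragments nematode tracks even after log-like transformation, and springtail spells may well be shortened too.

The second option is safer. No separate calibration is needed, as it is for the film. Use Student's t with five degrees of freedom, give the states a shared covariance, and fix switching at 1/86,400 per frame, relaxing both for one concluding pass. Worm experience also favours acceleration and a reversal flag over turning angle. To confirm the problem in springtails, fit both versions and check on video whether the bell curve's additional switches are just single unusual frames.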